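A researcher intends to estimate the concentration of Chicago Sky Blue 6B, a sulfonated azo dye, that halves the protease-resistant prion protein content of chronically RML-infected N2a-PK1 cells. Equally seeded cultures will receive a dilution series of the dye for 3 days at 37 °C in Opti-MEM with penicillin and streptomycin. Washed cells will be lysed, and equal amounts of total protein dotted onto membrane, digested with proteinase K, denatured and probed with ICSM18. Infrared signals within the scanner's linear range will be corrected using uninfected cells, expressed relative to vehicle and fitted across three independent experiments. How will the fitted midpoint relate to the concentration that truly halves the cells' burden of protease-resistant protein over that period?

The main question is whether dye carried over from the cultures could alter the measurement. Chicago Sky Blue binds proteins, so some could reach the membrane and affect digestion, antibody binding or the optical signal. To move the midpoint appreciably, though, enough would have to persist through cell washing, lysis, digestion, denaturation and the antibody washes. A highly sulfonated dye enters cells poorly, and those steps should remove most of it. Its main absorption is near 620 nm, so any residual fluorescence matters more in a 700 nm channel and should be slight at 800 nm. I would read at 800 nm and include uninfected cells given the top dose, but I wouldn't expect a large bias.

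Effects on growth also deserve thought, because prion levels in dividing cells reflect formation, clearance and dilution by division. Loading equal protein corrects for having fewer cells, so simple cell loss will not masquerade as clearance. Marked toxicity near the midpoint would complicate the explanation, but nothing given suggests it, and the lysate protein yields will provide a check.

Finally, a fitted midpoint lies halfway between the curve's plateaus. It equals the concentration giving 50% of vehicle only when those plateaus are near 100% and zero. If a substantial residue remains after three days, read off the point where the curve crosses 50% instead.

I would expect your fitted midpoint to approximate the true halving concentration, within experimental error, provided the curve falls close to the uninfected background. The assay measures protease-resistant protein directly, with suitable background correction and a linear readout. Report the value as the nominal concentration that halves that protein per unit of cell protein after three days in this medium, since a different exposure time or serum content could shift it.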